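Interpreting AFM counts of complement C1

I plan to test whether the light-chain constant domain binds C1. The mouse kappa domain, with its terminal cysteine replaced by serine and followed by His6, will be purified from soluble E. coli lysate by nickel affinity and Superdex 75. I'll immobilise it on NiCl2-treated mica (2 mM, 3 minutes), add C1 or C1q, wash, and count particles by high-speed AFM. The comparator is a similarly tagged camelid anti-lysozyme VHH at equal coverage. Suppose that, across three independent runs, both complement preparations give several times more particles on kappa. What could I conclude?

Nickel-treated mica can adsorb proteins directly, so a particle remaining after washing is not necessarily bound to kappa. To explain a severalfold difference, however, the kappa surface would need to offer much more exposed mica, nickel or tag than the comparator. Your VHH has the same tag and sits on the same surface at equal coverage, so that background should be similar on both. Shared background would tend to shrink the ratio, and three independent runs make an unusually sticky sheet of mica an unlikely explanation.

You could therefore conclude that the isolated, immobilised mouse kappa constant domain binds C1 preferentially over a control immunoglobulin domain of similar size. Because C1q alone shows the same preference, C1q is sufficient for the interaction, and C1r and C1s are not required. The counts measure relative retention after washing, so they do not give a dissociation constant. The result identifies the kappa domain as a candidate C1-binding site, whose accessibility in intact antibody and ability to activate complement are the next questions.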